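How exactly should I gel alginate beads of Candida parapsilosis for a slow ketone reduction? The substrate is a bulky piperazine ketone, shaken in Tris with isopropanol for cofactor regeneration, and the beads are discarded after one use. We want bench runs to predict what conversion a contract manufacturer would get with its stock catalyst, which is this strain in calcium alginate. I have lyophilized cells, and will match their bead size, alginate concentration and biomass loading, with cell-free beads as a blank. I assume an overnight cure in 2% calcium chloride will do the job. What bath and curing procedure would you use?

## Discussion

The beads need to represent a manufacturer's calcium alginate catalyst, so the cure should be judged by resemblance to that material. A lighter cure or a different gelling ion might improve conversion while making the prediction worse.

A bulky ketone could diffuse more slowly through a fully cured gel, but it is still small relative to alginate pores, and a slow reduction allows time for penetration. A protonated piperazine might also associate with alginate carboxylates. That would happen in the manufacturer's beads too, and the cell-free blank will reveal substrate loss by sorption. Matching diameter, alginate concentration and loading already covers the main influences on transport.

Bead breakdown is a small concern, because Tris does not strip calcium as phosphate or citrate would, and there is no reuse. Lyophilized cells can leak cofactor during soaking, which gives some reason to consider a shorter cure. However, a stock catalyst has probably also spent considerable time wet and is likely to be fully gelled, so briefly cured beads are not clearly a better model. Curing in the cold should limit enzyme deterioration.

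The proposed overnight cure is therefore a reasonable choice and is unlikely to be the main source of prediction error. Rehydrate the cells, blend them into alginate at the matched final concentrations, and drip the suspension into at least ten volumes of gently stirred 2% w/v calcium chloride, about 0.18 M on an anhydrous basis. Stir for 30 minutes, leave the beads in that bath overnight at 4 °C, then rinse briefly with reaction Tris and bring them to reaction temperature. Prepare the blank beads identically and start the reduction that day.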